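To learn whether membrane-damaging amyloid clusters arise on existing fibrils, biochemists inhibit that route and see how much damage disappears. However, the inhibitor can also neutralise clusters made from free protein, which are then wrongly assigned to fibrils.

Cell biologists measure autophagy, the cell's recycling, by blocking breakdown and counting fluorescent spots. Long exposures can change counts even in cells incapable of autophagy, possibly by disturbing other processes. Both methods attribute everything a drug does to one action.

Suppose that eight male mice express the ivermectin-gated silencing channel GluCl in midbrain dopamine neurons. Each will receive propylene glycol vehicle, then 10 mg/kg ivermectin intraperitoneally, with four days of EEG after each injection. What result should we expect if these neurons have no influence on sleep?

Again, a single drug response stands for a single process, so any additional action is counted with it. Silencing corresponds to the intended block, and sleep to the damage or spot count. Analogy cannot supply the direction, but ivermectin at 10 mg/kg can itself increase wakefulness and reduce NREM and REM sleep. Expect irrelevant neurons to look sleep-promoting.

The usable range appears narrow: 5 mg/kg works without detectably altering control sleep, whereas 2.5 mg/kg fails to change sleep even with the complete channel. Start at 5 mg/kg, verifying silencing and checking for undisturbed sleep in mice given only the nonfunctional β subunit. Then subtract their ivermectin-minus-vehicle difference from that of the experimental mice.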